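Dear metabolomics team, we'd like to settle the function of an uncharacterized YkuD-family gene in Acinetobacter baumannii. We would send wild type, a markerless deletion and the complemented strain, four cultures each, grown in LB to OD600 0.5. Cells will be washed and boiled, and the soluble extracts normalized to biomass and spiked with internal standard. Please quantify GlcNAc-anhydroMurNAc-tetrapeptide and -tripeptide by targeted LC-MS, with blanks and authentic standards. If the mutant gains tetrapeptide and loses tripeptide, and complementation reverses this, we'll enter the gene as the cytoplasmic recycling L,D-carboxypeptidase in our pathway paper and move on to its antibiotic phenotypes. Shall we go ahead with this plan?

More tetrapeptide and less tripeptide is what I would expect from losing a recycling L,D-carboxypeptidase. Authentic standards secure the identities, the internal standard and biomass normalization support the quantities, and a markerless deletion with complementation makes polarity or a secondary mutation unlikely. The experiment should establish whether this gene controls the ratio.

Where the conversion happens is harder. These anhydromuropeptides are released from the wall in the periplasm and then imported, so their stems reflect whatever was done to them beforehand. YkuD-family proteins commonly work in the periplasm, as L,D-transpeptidases or carboxypeptidases. If this one trims tetrapeptide stems in the sacculus, deleting it would make turnover deliver more tetrapeptide and less tripeptide to the soluble pool. Complementation would reverse that too. The predicted result therefore fits a wall-modifying enzyme as well as a cytoplasmic recycling one.

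Washing removes the medium, but boiling whole cells pools the compartments, and even a purely cytoplasmic extract would inherit upstream changes. A very large tetrapeptide accumulation would favor a recycling block, though the proposed criterion requires only a direction of change. Profiling the sacculus wouldn't be decisive either, because untrimmed recycled peptides can be reincorporated and alter the wall. The distinction matters for the antibiotic work, since the two mechanisms would explain the same sensitivity quite differently.

Location is the most direct discriminator. The absence of a predicted signal peptide or membrane anchor would be encouraging, but I would want experimental support before publishing the compartment.

Please send the cultures as planned, but make the pathway entry depend on two additions: fractionate cells expressing a functional tagged copy, with compartment markers, and incubate purified protein with the tetrapeptide standard, alongside a catalytic cysteine mutant. If the protein is cytoplasmic and produces tripeptide, the predicted metabolite shift justifies your assignment. If it is exported, describe it as a periplasmic enzyme affecting stem composition. If location or activity remains unresolved, report the shift and label the function putative.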